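# Flush rat kidneys with cold preservation solution, even for brief ischemia

A cold saline flush leaves a rat kidney more injured after 30 minutes of ischemia than warm clamping alone. Clamp-only kidneys are recovering by about day 3, while saline-flushed kidneys recover more slowly, with raised creatinine and urea and more necrosis through about day 5. Treating cold saline as a protected control can therefore mislead you. Results differ between labs, so check this in your own setup, but your best bet for flushing is histidine-tryptophan-ketoglutarate (HTK) preservation solution at 4 °C.

Flushing versus clamping is not a like-for-like comparison. Flushing also involves cutting and repairing vessels, perfusion pressure, cooling and blood washout, any of which could contribute to the gap.

The fluid itself does matter. With identical surgery, urea rises considerably after saline at either 4 or 15 °C. It rises less after HTK, and least with HTK at 4 °C. One possible reason is that saline worsens cell swelling as sodium pumps fail. Alternatively, HTK may protect against procedural damage that saline simply fails to prevent.

If your conclusions depend on a flushed kidney being protected, compare 4 °C saline, 4 °C HTK and vessel incision and repair without flushing, all in one experiment. Keep saline only if it does as well as both other groups with narrow confidence intervals, and examine your surgery if all three do worse than clamping alone.

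When planning an experiment, follow these steps:

1. Include sham and clamp-only groups. Match ischemia time across ischemic groups and pressure across flushed groups.
2. Estimate the day 1 difference, d, and standard deviation, s, in a pilot. For 80% power at a two-sided α of 0.05, use about 16(s/d)² + 1 animals per group, plus losses.
3. Measure creatinine and urea at baseline and on days 1, 3 and 5. Score tubular necrosis blind on days 3 and 5.
4. Confirm that shams stay normal and clamp-only animals are recovering by day 3.

This pattern holds in young male F344 rats with the other kidney removed and flushing done in place, and HTK's advantage rests on urea over the first three days. Check before relying on it in females, other strains or species, actual transplantation, or with other solutions. Do not assume that body-temperature saline is safe or that HTK beats no flush. Plain clamping remains suitable for a mild, brief injury, and cooling still matters for longer ischemia, where warm injury becomes severe.

By default, whenever you need to flush, use HTK at 4 °C and keep an unflushed control.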